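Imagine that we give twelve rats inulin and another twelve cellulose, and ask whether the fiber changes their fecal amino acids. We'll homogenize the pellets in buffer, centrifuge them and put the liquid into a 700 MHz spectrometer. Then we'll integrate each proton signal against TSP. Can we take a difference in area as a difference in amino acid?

Not safely. Those little peaks stand on a broad hump, and every sample has a different hump. Your software adds up peak and hump together. You can have a beautifully narrow TSP line and still have this problem, and doubling the relaxation delay won't shrink it. We suspect macromolecules, although that remains unsettled.

Would methanol and chloroform help? Bligh–Dyer extracts have the hump too, and give you lower concentrations.

What takes nearly all of it away is a 3 kDa filter. First get the glycerol out with ten five-minute spins at 14,000 × g, each with 500 microliters of water. Then spin 350 microliters of fecal water at that same force for half an hour at 4 °C, and measure what comes through.

Might you lose some metabolite? Yes, so spike before filtering and determine recovery if you need absolute numbers. Subtracting the baseline by computer is your reserve option, and it needs checking against filtered aliquots. For our twenty-four rats, we wash twenty-four filters.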